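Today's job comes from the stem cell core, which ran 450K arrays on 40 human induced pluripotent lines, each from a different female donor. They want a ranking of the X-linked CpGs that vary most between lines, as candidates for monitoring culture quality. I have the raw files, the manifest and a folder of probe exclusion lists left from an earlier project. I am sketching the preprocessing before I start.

Each beta value comes from a probe binding bisulfite-converted DNA and being extended by one base. A donor's variant at or near that end can alter the signal without any change in methylation. With 40 different donors, ranking by variance could push just those probes to the top.

The inherited lists protect me only if they include X variants, and coverage is uneven. If the folder holds the Chen 2013 pair, the cross-reactive file will cover X and Y while the polymorphic file covers neither. A large overall exclusion rate therefore tells me nothing about X.

My first task is to match every file against the manifest and tally distinct probe IDs per chromosome. I will read an empty X tally as missing coverage and switch to a recent annotation with X entries, flagging variants above 1% minor allele frequency in the final five bases or extension site. That should cost around 150–180 X probes. I will log the version, cutoff and actual loss, and only then rank the survivors.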